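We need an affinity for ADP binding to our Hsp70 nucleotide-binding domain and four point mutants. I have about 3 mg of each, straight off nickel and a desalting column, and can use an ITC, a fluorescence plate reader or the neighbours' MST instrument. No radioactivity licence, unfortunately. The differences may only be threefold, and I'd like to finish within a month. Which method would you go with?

I'd use ITC. It measures unlabelled ADP directly, should resolve threefold differences, and needs only about 0.2 mg per run in a small-cell instrument. The main job is removing the nucleotide that Hsp70 carries through nickel and desalting, which would distort your comparison.

1. Spend the first week stripping nucleotide, starting with 1 mg of wild type. Dialyse in the cold against several changes of buffer containing 5 mM EDTA, adding activated charcoal outside the bag if needed. Keep 5 to 10% glycerol present, since the empty domain is less stable.
2. Check every protein. An A260/A280 near 0.6 is encouraging, but a better test is to precipitate a sample and look for a 259 nm peak in the supernatant.
3. Dialyse into 25 mM HEPES pH 7.5, 100 mM KCl, 5 mM MgCl2 and 5% glycerol. Avoid phosphate, which tightens ADP binding. Spin the protein and measure its A280.
4. Dissolve fresh ADP in the final dialysate, check the pH, and quantify it at 259 nm using 15,400 per molar per centimetre.
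5. Start with 10 to 15 µM protein and 150 µM ADP at 25 °C, using about nineteen 2 µl injections spaced to allow a full return to baseline. Include an ADP into buffer blank. Expect a Kd around or below 1 µM, and change temperature by 10 °C if the heats are tiny.
6. Run triplicates over the next two weeks, repeating wild type throughout. An n well below one suggests leftover nucleotide or inactive protein.

Switch to the plate reader if your ITC has a 1.4 ml cell, the heats stay small, or the mutants aggregate. Provided it reads polarisation, titrate protein against about 10 nM fluorescein-labelled ATP, then compete with ADP. Measure the probe's Kd for each mutant, because IC50 values alone won't be comparable. MST would be my last choice, as it adds protein labelling and ADP may give little signal.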